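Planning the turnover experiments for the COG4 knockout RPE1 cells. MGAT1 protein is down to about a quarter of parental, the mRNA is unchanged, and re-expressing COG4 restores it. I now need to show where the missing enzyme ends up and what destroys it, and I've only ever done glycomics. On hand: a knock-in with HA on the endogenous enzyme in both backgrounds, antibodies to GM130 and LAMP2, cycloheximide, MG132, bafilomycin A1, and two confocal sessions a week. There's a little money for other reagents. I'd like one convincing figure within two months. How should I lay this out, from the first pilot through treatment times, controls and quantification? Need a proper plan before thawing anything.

Build the figure around trapping MGAT1 in lysosomes, its likeliest destination. Buy leupeptin, E-64d and pepstatin A, which preserve cargo where it lands. Bafilomycin is useful on blots, but also disturbs Golgi pH and trafficking, so long treatments can strand the enzyme in the Golgi and hide its normal destination.

Spend two weeks validating HA staining against untagged cells and piloting 100 µM leupeptin with 10 µg/mL each of E-64d and pepstatin for 6, 16 and 24 hours. Compare vehicle, 100 nM bafilomycin (6 and 16 hours) and 10 µM MG132 (6 hours). Blot HA, with LC3-II and ubiquitin confirming drug activity, and choose the shortest clear rescue. Take long exposures of the whole membrane, since digestion may leave small tagged fragments.

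In weeks three to six, run three independent repeats in parental, knockout and COG4-restored cells. Chase with 50 µg/mL cycloheximide for 0, 2, 4, 8 and 12 hours, with and without inhibitors, normalizing to total protein and time zero. Separately, without cycloheximide, stain HA with GM130 or LAMP2, using saponin. Measure the fraction of HA inside each marker's mask in 30 cells per condition, doing statistics on experiment means.

Keep two weeks spare, and show the chase, rescue blot, images and quantification. Blank lysosomes don't exclude delivery, so if staining fails, isolate them without bafilomycin, with and without protease inhibitors, and blot for MGAT1 and fragments. If only MG132 rescues, pursue ER-associated degradation. If nothing does, blot concentrated medium, since Golgi enzymes can be cleaved and secreted. Check your tag's position first, because cytosolic HA won't follow the shed enzyme.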